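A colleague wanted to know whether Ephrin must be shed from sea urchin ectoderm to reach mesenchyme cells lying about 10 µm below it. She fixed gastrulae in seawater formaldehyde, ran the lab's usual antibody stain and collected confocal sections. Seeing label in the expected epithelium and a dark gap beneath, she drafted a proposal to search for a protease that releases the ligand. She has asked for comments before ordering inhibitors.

Almost anyone would have started with that fixative, but it may have produced the gap. Basal ectoderm bears cytonemes, actin threads up to 15 µm long that account for most Ephrin signal. They could span her distance with the ligand still attached. Seawater formaldehyde, ordinary buffered formaldehyde and methanol all lose them while leaving believable epithelial staining.

She should postpone the order and fix new gastrulae for 20 minutes using PEM, which stabilizes the cytoskeleton. A reasonable starting mixture is fresh 4% formaldehyde with 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Well-drained embryos should receive at least 20 volumes at room temperature, then gentle PBS washes. Because the support is qualitative and the recipe conventional, she should confirm with phalloidin that long projections survive.

She can then co-stain Ephrin and actin and inspect at least 15 µm below the basal surface, using ventral ectoderm as a negative control. If labeled threads reach the mesenchyme, distance alone no longer argues for shedding, although signaling through them would remain unproven.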